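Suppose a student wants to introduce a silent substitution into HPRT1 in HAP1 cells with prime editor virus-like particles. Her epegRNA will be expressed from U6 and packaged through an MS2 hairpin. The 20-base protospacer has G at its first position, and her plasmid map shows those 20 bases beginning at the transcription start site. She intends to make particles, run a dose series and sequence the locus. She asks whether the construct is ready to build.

**1. When does designing a guide for U6 reduce editing by such particles?**

The trouble arises when a protospacer lacks an initial G and the designer adds one, producing a 21-nucleotide spacer with a mismatched first base. At some targets in cultured cells, this costs around three- to fivefold, a range drawn from very few sites. For those protospacers, the native 20-mer is the default, tested against a first-base G replacement and the extended form.

**2. Does her guide meet that description?**

It does not. Her protospacer supplies its own G, so U6 gets its preferred starting base from a fully matched spacer of 20 nucleotides. The map also shows that the vector puts nothing in front of it. There is no extension to remove, and replacing the first base with G would give the identical molecule.

**3. What should she do next?**

She has no need for alternative 5′ designs. She should build the standard construct as drawn, run her dose series, and report the fraction of aligned reads that carry the substitution without indels.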